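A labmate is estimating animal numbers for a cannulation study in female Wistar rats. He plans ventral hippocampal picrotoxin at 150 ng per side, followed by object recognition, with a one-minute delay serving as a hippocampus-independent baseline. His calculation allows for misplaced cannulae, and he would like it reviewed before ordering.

The ventral dose needs attention. In male Lister hooded rats, even 100 ng reduces sampling and can produce shakes in most and occasional seizures, without aversive stress. Weakened preference might represent these confounds or genuine recognition loss. Dorsal inactivation also impairs those males at one minute.

He should anticipate both problems in Wistar females and check, especially since laboratories' findings conflict. I recommend a saline-controlled pilot recording half an hour of signs, sampling, crossings and preference, with dorsal muscimol to test his baseline. He should fix the numbers afterwards.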